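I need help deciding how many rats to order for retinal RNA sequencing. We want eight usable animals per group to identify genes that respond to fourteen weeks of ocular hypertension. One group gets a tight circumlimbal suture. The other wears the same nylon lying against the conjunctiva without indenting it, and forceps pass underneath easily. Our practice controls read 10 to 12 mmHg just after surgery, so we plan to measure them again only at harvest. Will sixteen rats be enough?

Order more than sixteen, and change the controls to visibly loose loops with weekly pressure checks. Your present fit can tighten, it seems, and push pressure to 20 mmHg or more within three to five weeks, even in adults. This could affect around half your controls, hiding the very genes you want. Neither forceps clearance nor an early normal reading excludes it.

1. Place 8-0 nylon through five or six subconjunctival anchors, 1.5 mm behind the limbus, using a slipknot secured with three simple throws.
2. In controls, make the exposed thread stand clear of the conjunctiva. Check for gaps after the final throw, and retie if they have closed. This step matters most.
3. Photograph pilot eyes and track them for five weeks or longer. Nobody has established the right gap, so reproduce the ones that remain normotensive.
4. In the hypertensive group, tighten until forceps no longer pass easily. Expect roughly 45 mmHg at two minutes.
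5. Measure every rat weekly until harvest, awake and at a consistent time of day.
6. Write down acceptance criteria now. For controls, require at least 80% of readings below 20 mmHg, provided that cutoff fits your baselines. Review each eye's trend before preparing libraries, and report every exclusion.
7. Allow for losing about a quarter of even the loose controls. Eight divided by 0.75 rounds up to eleven, so thirteen or fourteen gives some margin. Add pilot animals and your usual surgical reserve for the tight group. Count rats, because fellow eyes tend to behave alike.

Do not move failed controls into the tight group. Gradual and abrupt hypertension can produce different cytokine and microglial responses, which would muddle your expression results. These failure rates rest on little evidence from one strain, so revise the order after your pilot.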